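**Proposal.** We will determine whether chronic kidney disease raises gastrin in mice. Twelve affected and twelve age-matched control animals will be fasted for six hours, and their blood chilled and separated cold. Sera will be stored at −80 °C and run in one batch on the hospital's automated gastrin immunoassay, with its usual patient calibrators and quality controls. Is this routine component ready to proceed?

**Review.** The instrument's credentials come from a different species than your samples do. Detection that hinges on one small molecular feature can undercount any variant without it. Ovarian biologists meet this when they count bridges between fetal germ cells using a protein typical of mature bridges, and many newly formed ones go unscored.

Here the analyser's antibodies might respond weakly to mouse gastrin while every hospital control passes. You would underestimate the rise, and perhaps report that kidney disease has no effect. I have no evidence against this particular analyser. However, one human gastrin ELISA published for mice can miss established hypergastrinaemia, for reasons still unsettled, so a null here would need biological support.

Please add a pilot with sera from four mice known to have high gastrin and four matched normals. Include spikes, and dilute the high sera into the normal range. Keep unthawed study aliquots, and state that you will transfer to a mouse-validated radioimmunoassay if the control difference is missing or much smaller than expected.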